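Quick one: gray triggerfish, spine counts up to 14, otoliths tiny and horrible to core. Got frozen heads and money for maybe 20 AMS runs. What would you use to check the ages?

I'd run bomb radiocarbon on eye lens cores. The lens center forms in early life and its protein doesn't turn over, freezing does no harm, and it is nearly half carbon, against 12% for an otolith. Gray triggerfish also spend their first months near the surface, so a regional known-age otolith series should be a suitable reference. A coral series can serve too, but may sit above or below local fish, and a high one can hide underageing.

I'd split the 20 runs this way:

- Use 14 on adults, mostly those with the highest counts, plus a few large fish with suspiciously low counts.
- Use four on young-of-year or yearlings with known capture dates, to check that lenses match the reference.
- Use two on second eyes, to measure repeatability.

Partly thaw the heads, remove the lenses, and dry them in baked foil or glass, preferably by freeze-drying. Peel with clean forceps to a core no larger than a dried young-of-year lens, aiming for about 1 to 2 mg. Practice on spare fish and confirm the lab's minimum mass first. Submit the cores as organic samples for combustion, ask for fraction modern and δ13C, and keep them away from resin, formalin and any lab that has used radiocarbon tracer.

Plot age-corrected Δ14C against spine-based hatch year. Underaged fish will tend to sit above the declining reference. With a slope near 2‰ a year and analytical error of 2 to 4‰, plus natural scatter, you can detect a bias of a couple of years across the group, but can't confirm individual ages.

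Pull the sagittae while the heads are open, because they can be read whole without coring, and spines tend to underage older triggerfish. Reread thin spine sections at higher magnification for crowded edge zones too. The same AMS results can then test each set of counts for free.

If the lenses are unusable, comparing spines with otoliths is the cheap fallback, though it only shows agreement. Chemical marking is better if you need to prove annual deposition and can hold or recapture fish after a year.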